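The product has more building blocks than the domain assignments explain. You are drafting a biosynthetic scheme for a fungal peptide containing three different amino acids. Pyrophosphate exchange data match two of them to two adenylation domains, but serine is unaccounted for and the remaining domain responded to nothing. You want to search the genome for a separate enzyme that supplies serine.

First establish whether an enzyme is missing at all. The unassigned domain may form its adenylate almost irreversibly, leaving no route for label to enter ATP. The frequency of this failure is not established, so check with a forward assay.

Run hydroxylamine trapping on the entire panel, including serine. Each reaction needs 75 mM Tris, 15 mM MgCl₂, 10 mM ATP, 150 mM hydroxylamine, 5 mM amino acid and 10 µM enzyme at pH 8. Allow 16 hours at 30 °C, then stop with an equal volume of iron reagent (10% ferric chloride hexahydrate, 3.3% trichloroacetic acid, 0.7 M HCl). Pellet the precipitate, read at 540 nm and deduct the corresponding enzyme-free values. Accept only signals well above the amino-acid-free control.

If serine leads, test loading onto the cognate phosphopantetheinylated carrier construct, expecting an intact mass increase of 87.08 Da. Multiples of this suggest several attached residues, so repeat with serine and ATP at about twice the protein concentration. Confirmed loading lets you draw the scheme without an outside enzyme.

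If both screens are negative, examine folding, boundaries and panel coverage before searching elsewhere.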